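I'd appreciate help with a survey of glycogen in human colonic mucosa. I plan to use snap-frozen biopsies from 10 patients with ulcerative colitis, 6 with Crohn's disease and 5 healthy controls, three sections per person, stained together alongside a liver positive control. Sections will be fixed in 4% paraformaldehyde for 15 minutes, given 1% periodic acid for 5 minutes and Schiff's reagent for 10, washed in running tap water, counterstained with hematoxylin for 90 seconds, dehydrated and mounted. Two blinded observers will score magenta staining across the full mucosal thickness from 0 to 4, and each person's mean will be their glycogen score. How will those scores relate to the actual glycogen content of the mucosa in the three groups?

Consider what a glycogen particle in one of your colonocytes goes through. Once the biopsy is taken, the cell loses its blood supply and starts consuming its small store, until freezing stops it. The section then thaws into aqueous fixative, which traps glycogen only indirectly by cross-linking nearby protein, so some escapes during those 15 minutes and the rinses. What remains is oxidised by periodic acid and turns magenta in Schiff's reagent. Your liver control is rich enough to stay positive despite losses that could matter in mucosa.

Now consider a mucin molecule in the neighbouring goblet cell. It is densely covered in sugars, packed into granules and largely retained by fixation. Periodic acid creates aldehydes on it too, and it turns the same magenta, as do basement membrane glycoproteins. For your score to track glycogen, this contribution would have to be small or nearly constant, and in colon it is neither. Goblet cells line every crypt and will supply most of the colour your observers see.

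Those cells also respond to disease. In active ulcerative colitis they discharge mucin and become depleted, whereas in Crohn's disease they tend to be better preserved. A colitis biopsy could therefore score lower even if its glycogen had risen.

Your scores will mainly reflect mucin and bear little dependable relation to glycogen. I would expect controls to score high, Crohn's samples near them and active ulcerative colitis lower. To measure glycogen, pair adjacent sections, treating one with diastase or α-amylase and the other with buffer alone before staining, and do the same with the liver. Count only the signal removed by digestion, concentrating on cytoplasm outside the goblet granules, and use an alcoholic fixative to improve retention. Because that difference may be faint, an enzymatic assay on frozen tissue with a free-glucose blank would better quantify content.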